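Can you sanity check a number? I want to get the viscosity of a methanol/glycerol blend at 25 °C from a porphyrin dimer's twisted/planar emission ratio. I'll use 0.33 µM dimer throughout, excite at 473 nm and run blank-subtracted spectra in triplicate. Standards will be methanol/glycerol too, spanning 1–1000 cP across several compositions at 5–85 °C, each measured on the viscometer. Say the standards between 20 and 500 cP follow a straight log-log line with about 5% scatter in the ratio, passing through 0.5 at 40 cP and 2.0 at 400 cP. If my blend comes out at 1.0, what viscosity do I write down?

Let's draw the line first. The ratio rises fourfold over a tenfold rise in viscosity, so the slope is log 4, or 0.602. A ratio of 1.0 is the geometric midpoint of 0.5 and 2.0, which puts us at the geometric midpoint of 40 and 400 cP.

Now suppose that this number proved wrong despite clean blanks and tight triplicates. We would suspect the use of temperature to vary viscosity, because heating might also change the dimer's rotation or decay directly. Neither the blanks nor the viscometer would reveal that.

The calibration itself tests this, however. We have several compositions at different temperatures, so a substantial direct effect would split them into separate curves. Instead, they share one line within about 5%. A 30% viscosity error would need a ratio bias of about 17%, which is hard to hide in that scatter. Our blend also uses the same solvents and dye concentration, and lies well inside both the temperature range and the linear region.

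So we calculate 40 × √10 = 126 cP and write down about 130 cP at 25 °C. The 5% ratio scatter corresponds to roughly 8% in viscosity, or about ±10 cP.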